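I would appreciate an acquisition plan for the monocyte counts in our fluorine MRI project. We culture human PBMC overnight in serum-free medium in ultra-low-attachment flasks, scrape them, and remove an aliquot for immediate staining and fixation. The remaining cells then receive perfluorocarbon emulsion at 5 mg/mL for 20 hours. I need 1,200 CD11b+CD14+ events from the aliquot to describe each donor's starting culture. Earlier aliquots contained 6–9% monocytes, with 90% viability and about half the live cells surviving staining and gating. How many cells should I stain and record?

Calculate the event count directly from the frequency in your earlier aliquots. At the low end of your range, you need 1,200 / 0.06 = 20,000 live CD45+ singlets.

A much larger allowance is needed when PBMC are stained after a night with perfluorocarbon emulsion, because the measured monocyte fraction can then fall roughly tenfold while viability stays normal. Your aliquot is stained and fixed before any emulsion is added. Labeling cannot affect it, so ordinary planning is right.

1. Add a routine margin for donor variation. Doubling the count to 40,000 live events will meet your target even if a new donor has only 3% monocytes.

2. Convert events to cells by dividing by viability and processing recovery. This gives 40,000 / (0.90 × 0.50), or about 89,000 cells. Stain at least 100,000, or more if your usual protocol needs a larger pellet, and set aside extra cells for controls.

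3. Keep the harvest consistent with your earlier cultures. Mix the suspension well before sampling, and apply the fixable viability dye and antibodies before fixation.

4. Use your normal compensation and gating controls. Select singlets, live cells and CD45+ cells, and then draw the CD11b+CD14+ gate.

5. Set acquisition to stop at 1,200 events in that gate. For donors in your usual range, this should take about 13,000–20,000 live events. The relative counting error will be about 3%.

6. Divide the monocyte count by the live CD45+ singlet count, and report the result as the composition of the culture before labeling.

That figure answers your question about each donor's starting culture, and it needs neither a correction factor nor an additional labeling pilot.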